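Immunogold labelling is meant to locate proteins under the electron microscope, using antibodies tagged with gold. In the kidney's dense basement membrane, it can barely mark a protein that is present, while a cell-surface control labels well. The bulky tags probably enter poorly. In general, a control vouches for a negative only if it faces the same obstacle.

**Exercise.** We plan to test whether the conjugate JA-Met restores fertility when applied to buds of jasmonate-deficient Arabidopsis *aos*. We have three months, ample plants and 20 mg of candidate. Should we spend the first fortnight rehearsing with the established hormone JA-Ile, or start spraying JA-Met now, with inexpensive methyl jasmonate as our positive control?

**Solution.** The responding cells lie beneath other tissue, where an excluded compound will score as inert. Closed buds probably obstruct polar conjugates much as matrix seems to obstruct gold. Methyl jasmonate offers the false comfort of the surface control, although here the reagent differs rather than the location. We could discard an active JA-Met.

Rehearse first. Sprayed JA-Ile gives virtually no rescue, and until it works, a candidate's failure means nothing, even if whole flowers contain the compound. Spray six or more plants per group daily with 500 µM JA-Ile, 0.1% Tween-20 vehicle or, housed apart, 440 µM methyl jasmonate. Expect to need another route, perhaps application inside buds. Commit JA-Met only to a procedure in which JA-Ile rescues reproducibly.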